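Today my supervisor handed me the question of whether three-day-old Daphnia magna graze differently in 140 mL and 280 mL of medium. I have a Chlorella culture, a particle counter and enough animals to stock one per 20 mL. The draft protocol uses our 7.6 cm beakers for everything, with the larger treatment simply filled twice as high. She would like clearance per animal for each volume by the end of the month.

Filling higher takes the depth from about 3.1 to 6.2 cm, doubling r, the ratio of depth to diameter. That alone should slow swimming and reduce clearance, and I would wrongly blame volume. Using wider dishes at the same depth would probably push clearance the other way. I need to hold r fixed.

I can size the vessels with D = (4V/(πr))^(1/3). For r = 0.4, my two volumes need internal diameters of 7.6 and 9.6 cm. For r = 0.8, they need 6.1 and 7.6 cm. I will run all four, since proportional scaling still changes absolute depth and has not been directly validated.

Each geometry gets six grazed vessels and six without animals, with equal starting food and mixing. I will stock seven or fourteen size-matched juveniles and calculate clearance as V × ln(final control count/final grazed count)/(animals × hours). Then I will test volume, ratio and their interaction.

I will also compare oxygen and control counts across shapes, remembering that agreement there cannot rule out a change in the animals' behaviour.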